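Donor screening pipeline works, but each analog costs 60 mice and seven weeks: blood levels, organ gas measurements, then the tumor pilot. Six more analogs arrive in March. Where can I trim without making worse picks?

I'd cut organ gas measurements from routine screening and keep them as descriptive data for the finalist. They're laborious, and if these are slow CO donors, the organ's own CO can hide an effective dose, so requiring a rise can discard good analogs. Faster donors may differ, so check whether organ levels tracked tumor response among your past analogs. If so, keep just the target organ at one time point.

Then trim in this order:

1. Drop analogs with poor solubility, stability or release on the bench.
2. Get blood levels and tolerability from three or four mice each, sampling serially where volumes allow. Use these only to reject clear failures, which low carboxyhemoglobin alone is not.
3. Run the survivors in one tumor pilot, sharing a vehicle group and your best current donor as the benchmark. Pick on tolerability and response against each analog's spent carrier.

Keep the tumor group sizes intact, since that is where trimming would cost you good picks.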